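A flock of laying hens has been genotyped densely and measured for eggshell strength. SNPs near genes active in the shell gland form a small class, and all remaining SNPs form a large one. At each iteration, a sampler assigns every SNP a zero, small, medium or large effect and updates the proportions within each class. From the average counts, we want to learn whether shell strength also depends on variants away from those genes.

Start with one annotated causal SNP that has m outside neighbours in nearly perfect linkage disequilibrium. Let p and q be the small prior inclusion probabilities inside and outside. Each candidate's posterior weight is approximately its prior probability times its Bayes factor. For a weak effect, these Bayes factors are nearly equal and cancel, leaving

P(fitted outside, given one fitted effect) ≈ mq / (p + mq).

Thus, if p = 10q and m = 10, the effect is misplaced half the time. BayesRC learns p and q from its own assignments, so misplacement also weakens the estimated enrichment.

Summing over loci, the outside count includes both real outside effects and misplaced ones. With several thousand causal variants, the misplaced part can run from hundreds to thousands. One count cannot determine both parts, and no fixed correction exists.

We must therefore generate data whose split is known. Simulate y = Xb + e using the hens' genotypes X, matching heritability, sample size and classes. Confine non-zero entries of b to the annotation, then move increasing fractions outside, refitting replicates each time. Report all fractions that reproduce the observed counts by class and component. If zero is among them, the counts establish neither an outside contribution nor complete capture.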